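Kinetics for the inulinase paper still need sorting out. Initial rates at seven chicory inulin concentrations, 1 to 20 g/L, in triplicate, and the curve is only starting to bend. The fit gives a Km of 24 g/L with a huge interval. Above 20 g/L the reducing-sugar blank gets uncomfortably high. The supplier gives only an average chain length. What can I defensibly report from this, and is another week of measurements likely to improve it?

You can defensibly report the rate curve and an apparent Vmax/Km, but not Km or Vmax separately. Your highest concentration is below the fitted Km, so the two parameters rise together with little effect on the fit, while their ratio, the initial slope, is usually well determined.

Refit the untransformed data with Vmax/Km and Km as the parameters and obtain profile-likelihood intervals. This beats drawing a line through the low points, which underestimates the slope. Divide by molar enzyme concentration, if known, to give kcat/Km in L per g per second. Keep substrate in g/L and state the supplier, lot and average chain length, since a molar conversion for a mixture of chains is only approximate. Also give specific activity at one stated concentration, such as 10 g/L.

For the paper, you could write: "Saturation was not reached at up to 20 g/L inulin, so Km and Vmax could not be determined separately." If you want a lower bound on Km, take it from the profile interval, as the data may not justify "greater than 20 g/L".

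Another week over the same range is unlikely to help much. If Km really is near 24 g/L, you would need to reach roughly 70 to 120 g/L, where solubility becomes troublesome as well as the blank. Unless a conclusion depends on Km, I'd write it up now.

If it does, try a two-day pilot. Remove free sugars and short chains by ethanol precipitation, redissolve with warming, and test 10, 20, 40, 60 and 80 g/L with matched blanks, checking that the solutions stay clear and the time courses are linear. For an exo-inulinase, an enzymatic fructose assay is better because it ignores inulin's own reducing ends. Continue only if the curve clearly flattens, and then repeat the whole series with that batch, since precipitation changes the chain-length distribution.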